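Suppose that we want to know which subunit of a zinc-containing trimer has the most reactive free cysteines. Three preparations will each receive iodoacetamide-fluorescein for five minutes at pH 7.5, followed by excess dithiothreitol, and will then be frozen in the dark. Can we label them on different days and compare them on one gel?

The label will be located long after it was attached. Any label that can change carriers may turn up where it never originated, as when a tumour's fluorescent protein collects on resident lymph node cells and imitates metastasis.

Moving between subunits, however, requires an exchangeable bond. Rabeprazole-type probes form one, a disulfide, at zinc sites, and free thiols can strip or relocate it. They therefore need brief labelling with N-ethylmaleimide already present. Iodoacetamide forms a stable thioether, which thiols do not displace, so each dye stays on the cysteine that it first reacted with.

The schedule is sound, and blocking beforehand would only remove the intended targets. Label each preparation for five minutes, quench, freeze, and run all three together.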